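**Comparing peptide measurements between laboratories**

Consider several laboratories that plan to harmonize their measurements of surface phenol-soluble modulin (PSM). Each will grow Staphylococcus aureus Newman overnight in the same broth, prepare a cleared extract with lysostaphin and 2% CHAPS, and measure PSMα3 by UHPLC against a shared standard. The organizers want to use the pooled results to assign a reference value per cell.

Agreement between laboratories cannot expose a bias that they all share. Under these growth conditions, a cleared lysostaphin and CHAPS extract of Newman yields less PSMα3 than a wash of intact cells. Every participant could therefore agree on a value that is too low. Adsorption and proteolysis are possible explanations, but the choice of preparation does not depend on proving either.

The common protocol should omit digestion. Cells from 5 ml of culture are sedimented at 2,300g for 20 minutes, suspended in 300 µl of 6 M guanidine hydrochloride, and vortexed for 10 minutes. After 5 minutes at 20,400g, the supernatant is prepared for reversed-phase separation and quantified against the shared standard. Washing with 2% CHAPS is also effective, although all sites should adopt the same solvent.

A lysate remains useful as a gel control for cell breakage, but its PSM content is not a total. Since washing may itself leave some peptide behind, assign the reference value from the washes under the name extractable surface PSMα3.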